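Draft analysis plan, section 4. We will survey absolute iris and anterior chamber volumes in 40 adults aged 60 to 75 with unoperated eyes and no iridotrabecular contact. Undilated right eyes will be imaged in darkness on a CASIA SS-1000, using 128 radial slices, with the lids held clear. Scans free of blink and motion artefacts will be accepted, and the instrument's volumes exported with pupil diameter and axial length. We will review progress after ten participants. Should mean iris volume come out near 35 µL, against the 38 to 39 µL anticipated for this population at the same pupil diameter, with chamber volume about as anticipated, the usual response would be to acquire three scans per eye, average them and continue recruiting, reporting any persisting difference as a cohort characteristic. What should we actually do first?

Your shortfall would be 3 to 4 µL, or about 9%, so I would first ask whether it could be chance. Assuming a typical between-person standard deviation of 4 to 5 µL, ten eyes give a standard error of roughly 1.5 µL. Sampling could contribute, but the gap is large enough to examine. Three scans per eye would reduce only scan-to-scan noise, leaving both the sampling of people and any consistent bias untouched.

Pupil size is the obvious physiological explanation, but you are comparing at the same diameter. Sparse sampling is implausible with 128 slices, and you have dealt with lids, blinks and motion. A general scaling error, or unusually small eyes, should also show in chamber volume, which is as anticipated.

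What your plan never checks is where the software draws the iris. A scan can be free of artefacts and still be segmented wrongly. The posterior surface is hard to delineate because the pigment epithelium attenuates the beam, and the peripheral cutoff depends on landmark placement near the scleral spur. A posterior line drawn too far forward would reduce iris volume while leaving chamber volume unchanged, which is just your pattern. Assuming an iris about 0.4 mm thick, an error of only 35 to 40 µm would suffice, and it could recur in every repeat. That doesn't establish a segmentation fault, but you cannot call the difference a cohort characteristic while it remains open.

I am confident about the first step, though less so about what it will show. Reopen the ten existing scans and have a grader, masked to the exported volumes, inspect the iris boundaries and scleral spur placement, correct any errors and recompute. That needs no further visits and will tell you whether all 40 eyes need manual correction or the lower value stands.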